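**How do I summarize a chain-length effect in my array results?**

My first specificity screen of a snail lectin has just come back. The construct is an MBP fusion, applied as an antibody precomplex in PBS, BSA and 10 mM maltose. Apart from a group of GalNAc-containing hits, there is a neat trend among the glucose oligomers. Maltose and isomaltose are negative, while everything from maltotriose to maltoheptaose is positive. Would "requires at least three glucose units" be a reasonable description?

**Best answer**

The telling detail is that your signal begins at maltotriose, just where the printed sugars start binding MBP more tightly than your soluble maltose does. Even at 10,000 times its Kd, maltose can clear the weaker spots while leaving the tag on these. Antibody clustering probably helps it hang on, producing a convincing length requirement.

Before writing that sentence, swap in 10 mM maltotriose, a roughly sixfold tighter MBP ligand. Allow 15 minutes of preincubation, and keep it there during binding. Supplement all three washes with 1 mM maltotriose, using 0.01% Tween-20 in only the first two.

Alongside, test the same molarity of precomplexed MBP with and without the trisaccharide. The evidence behind these doses is slim, so check that the whole series really disappears. If it lingers, lower the protein or raise the wash maltotriose. Keep the GalNAc hits that appear in every replicate and not with blocked MBP.

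Any claim for or against glucose recognition needs MBP-free lectin, because the competitor could suppress that binding too.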